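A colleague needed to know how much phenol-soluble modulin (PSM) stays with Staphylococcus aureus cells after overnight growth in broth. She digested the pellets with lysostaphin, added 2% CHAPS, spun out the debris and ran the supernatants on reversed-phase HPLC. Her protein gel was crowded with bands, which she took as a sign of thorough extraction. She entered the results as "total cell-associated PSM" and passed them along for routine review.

The heading should change, and the extraction should be repeated without lysostaphin. A cleared CHAPS lysate gives less PSM than a wash of whole cells, so it cannot represent the total. The crowded gel demonstrates protein release only. Those proteins, or lipids freed with them, might even drag PSMs into the discarded debris, though that mechanism is unproven.

For the repeat, she should vortex the undigested pellet from 5 ml of culture in 300 µl of 6 M guanidine hydrochloride for 10 minutes. Her 2% CHAPS would also work. After 5 minutes at about 20,000g, the supernatant can be dried, cleaned up with 40% acetonitrile and quantified against N-formylated standards. This time, a gel lane sparser than the matching lysate is the good sign.

She should report the result as extractable surface PSM and avoid subtracting it from the old values to estimate an internal pool. The shortfall has not been established across strains, so learning its size requires comparing intact and digested halves of one pellet.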